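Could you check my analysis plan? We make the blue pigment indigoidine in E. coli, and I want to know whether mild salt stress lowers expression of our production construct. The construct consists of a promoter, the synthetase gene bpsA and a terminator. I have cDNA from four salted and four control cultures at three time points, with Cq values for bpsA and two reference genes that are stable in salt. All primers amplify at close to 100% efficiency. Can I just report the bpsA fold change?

Yes, calculate it directly. For each sample, subtract the mean reference Cq from the bpsA Cq to get ΔCq. At each time point, control ΔCq minus salted ΔCq gives the log2 fold change. Report it with a confidence interval based on your independent cultures.

One amplicon can mislead when it stands in for an operon of several genes, because neighbors may rise, fall or hold steady under the same stress. Your construct contains only bpsA, so you have already measured every gene your question covers. No further targets are needed.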